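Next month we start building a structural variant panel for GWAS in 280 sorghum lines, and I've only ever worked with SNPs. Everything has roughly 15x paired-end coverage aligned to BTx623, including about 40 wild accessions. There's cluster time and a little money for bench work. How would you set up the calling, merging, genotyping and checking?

I'd discover variants per line, merge them into one catalogue, then regenotype every site in all 280, because an absent call doesn't mean a reference genotype. Pilot everything on about 20 lines, including wild ones.

Run Manta and Delly on duplicate-marked BAMs, masking gaps and extreme-depth regions. Merge with Jasmine or SURVIVOR, requiring matching type, similar size and breakpoints within about 500 bp. Start with variants from 50 bp to 100 kb, keeping well-supported single-caller calls. Genotype with Paragraph, which needs accurate breakpoints and resolved insertion sequences, and use CNVpytor for larger copy number changes.

For GWAS, keep sites with over 90% call rate and minor allele frequency above 5%. In inbred lines, excess heterozygosity is a handy flag for collapsed paralogues, but skip Hardy-Weinberg filtering. Check missingness separately in the wild accessions, which will map less well to BTx623. Any BTx623 reads make a useful negative control.

Review about 100 calls with Samplot, then PCR around 40 across types and sizes in carriers and noncarriers. Run the association with your SNP-based kinship and principal components, saving some bench money for top hits.

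Short reads will miss many transposon insertions. If those matter, add variants from public sorghum long-read assemblies before genotyping, or use a pangenome graph with vg Giraffe, which also reduces reference bias.

Reads from sequence that BTx623 lacks can also pile up on a repeat at an intact site and mimic a breakpoint. If a top hit rests on clipped reads at repeats, check each end in a carrier's assembly or by sequencing long-range PCR products. Add any recovered allele to the reference and confirm that remapping clears the clipping at both ends.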